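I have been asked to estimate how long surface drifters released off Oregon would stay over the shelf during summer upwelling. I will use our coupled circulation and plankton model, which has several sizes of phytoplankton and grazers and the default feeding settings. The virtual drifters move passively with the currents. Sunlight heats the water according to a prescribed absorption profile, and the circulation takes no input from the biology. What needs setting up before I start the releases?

The default feeding settings deserve a moment's thought. In a size-structured California Current model with globally calibrated rates, diatoms come last among the phytoplankton when every grazer has the same low-prey refuge, meaning the same easing of grazing when food is scarce. Chlorophyll can look reasonable all the while. If I were reporting on the plankton, I would compare each group's coastal biomass with observations and, if diatoms fell short, try a feeding threshold that rises with grazer volume.

But can the plankton affect a drifter here? Its path depends only on the currents, and those are computed without any biological input. Even solar heating, through which chlorophyll could alter stratification, is prescribed. I would get the same tracks whether the shelf held diatoms, cyanobacteria or nothing alive at all, so a grazing rerun would tell me nothing about residence time.

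My effort belongs with the winds, the resolution of the coastal jet and the tracking time step. I will leave the biology as it is, check the surface currents against coastal radar and start the releases.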